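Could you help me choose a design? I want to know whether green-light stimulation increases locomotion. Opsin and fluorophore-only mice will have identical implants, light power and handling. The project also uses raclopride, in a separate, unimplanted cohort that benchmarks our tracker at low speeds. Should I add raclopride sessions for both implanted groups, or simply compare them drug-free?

Most people would ask about tissue heating, but your matched implants and power put that in both groups.

What caught my eye was a state-changing treatment that your controls never meet. Tests in easy conditions can miss effects that need a challenge, much as a mutant protein can seem sound in dilute buffer yet prove fragile in a crowded solution. With raclopride, opsin-free mice can start moving in response to light they otherwise ignore, so any claim that stimulation survives the drug needs drugged controls.

That problem requires drug and laser to meet in one animal. Your raclopride mice get no laser, and your question concerns undrugged mice, for which a matched drug-free control is valid.

Take the second option. Give both groups the same off, on, off sequence, and test whether distance per minute rises more in the opsin mice.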